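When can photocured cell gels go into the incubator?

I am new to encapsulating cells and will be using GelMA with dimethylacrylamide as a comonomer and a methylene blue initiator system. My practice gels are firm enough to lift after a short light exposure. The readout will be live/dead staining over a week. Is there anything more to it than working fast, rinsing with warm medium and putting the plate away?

Survival in these gels depends strongly on how warm the cells are while free dimethylacrylamide surrounds them. A short cure can leave most of that toxic monomer unreacted, however fast you work.

Illuminate at about 4 °C, then wash at that temperature once or twice for ten minutes, allowing roughly 3 mL per 50 µL gel. Incubate only after another medium change. Cooling beforehand can stiffen GelMA, so standardise its duration and measure stiffness. Support for this approach is narrow, so stain alongside a room-temperature control, including on day one.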